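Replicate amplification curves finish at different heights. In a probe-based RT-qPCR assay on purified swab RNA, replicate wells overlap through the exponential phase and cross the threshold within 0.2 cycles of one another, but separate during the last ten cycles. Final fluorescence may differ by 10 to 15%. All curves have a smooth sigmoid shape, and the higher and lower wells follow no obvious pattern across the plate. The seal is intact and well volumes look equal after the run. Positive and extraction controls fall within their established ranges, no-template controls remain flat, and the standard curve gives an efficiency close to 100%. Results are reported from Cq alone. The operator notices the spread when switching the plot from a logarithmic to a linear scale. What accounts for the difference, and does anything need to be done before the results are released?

This is normal variation in plateau height, and the results can be released without repeating anything.

Late in PCR, amplification slows as primers and probe run down, product strands reanneal and polymerase becomes limiting. Small differences between wells affect where each reaction levels off, and slight optical differences in the plate, seal and instrument add to the spread. A 10 to 15% difference in final fluorescence is unremarkable.

Cq is measured earlier, during the exponential phase, when the signal still reflects the starting amount of template. The replicates agree within 0.2 cycles there, and the controls and efficiency confirm that the run performed properly. The spread only stands out on the linear plot because a logarithmic axis compresses differences at high fluorescence.

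For routine review, the logarithmic view is best for checking that the threshold sits in the exponential phase, while the linear view is useful for confirming a sigmoid shape.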